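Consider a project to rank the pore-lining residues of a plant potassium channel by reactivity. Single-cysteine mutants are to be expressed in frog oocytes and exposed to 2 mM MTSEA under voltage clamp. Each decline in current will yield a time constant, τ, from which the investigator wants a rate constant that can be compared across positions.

The customary calculation, 1/(τC), assumes that rate is proportional to active concentration C, which can fail in pores. At one cysteine in closed TRPV1, making millimolar MTSEA alkaline reduces its active, charged form at least tenfold but only halves the rate. Check the plant channel by diluting twentyfold without changing pH. Where τ increases far less than twentyfold, try τ = a + b/C, fitting both constants, and trust it only if it predicts a third concentration. Rank the residues using doses at which their rates scale proportionally.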